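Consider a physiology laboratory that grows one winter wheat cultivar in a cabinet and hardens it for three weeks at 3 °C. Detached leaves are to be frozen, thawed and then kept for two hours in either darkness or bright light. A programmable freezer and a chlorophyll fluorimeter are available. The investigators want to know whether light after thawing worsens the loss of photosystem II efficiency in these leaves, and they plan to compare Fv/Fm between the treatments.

The planned comparison is appropriate. Cabinet hardening becomes a concern when wheat leaf fluorescence is used to rank accessions for winter survival. The leaf then stands in for the whole plant, and it does so better in late winter, after weeks of natural frost. Here, however, the question concerns photosystem II in the very leaves being measured. Nothing is being inferred about survival, so the ordinary procedure applies.

1. Take undamaged leaves of matching age from independently grown pots. Assign leaves from each pot at random to four groups, covering frozen and unfrozen tissue, each followed by light or darkness.
2. Bag the leaves to be frozen with a little ice, which prevents uneven supercooling. Keep the unfrozen controls moist and dark at 2 °C.
3. Cool slowly in darkness, for example at 1.5 °C per hour, to a temperature that causes partial injury in a pilot run. Hold all samples for the same time, and rewarm at the same rate.
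4. Apply the two-hour treatments at equal leaf temperature, keeping the tissue moist so that heating and drying do not confuse the comparison.
5. Dark-adapt every leaf for 30 minutes. Record minimum fluorescence, Fo, and then maximum fluorescence, Fm, under a saturating pulse.
6. Calculate Fv/Fm = (Fm − Fo)/Fm. Analyze freezing, light and their interaction, treating pots as blocks.

If light lowers Fv/Fm more in frozen leaves than in the controls, it aggravates the loss of efficiency under these conditions. There is no need to overwinter plants outdoors. Nor is there a use for the correlations with dissipation that screen a survival ranking, since those are calculated across accessions. The result can be reported directly for cabinet-hardened leaves of this cultivar.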